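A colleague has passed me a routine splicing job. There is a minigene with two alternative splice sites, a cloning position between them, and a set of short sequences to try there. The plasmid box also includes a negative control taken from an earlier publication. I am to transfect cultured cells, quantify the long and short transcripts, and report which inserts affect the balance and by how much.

Intronic regulatory motifs are so short and numerous that almost any small insert might contain one. That includes my negative control, which may have been designed to avoid only exonic enhancers and silencers. Any intronic element in it would probably suppress the intron-proximal site, offsetting all my estimates and hiding candidates of similar strength.

I therefore want six to nine unrelated controls of matching length. I'll check each, across its junctions, against exonic motifs and complete families of conserved intronic motifs. Then I'll transfect them all in triplicate, because a clean search cannot guarantee an inactive insert.

My measure will be distal / (distal + proximal). If a control has a motif and moves splicing accordingly, I'll openly reclassify it. If it is merely odd, it stays in view. The average of those left becomes my reference for t tests at p below 0.01, and their spread is my yardstick for effect size. Finally, I'll recheck hits against the most suppressive one left. Position and cell type can change these effects, so the panel belongs in this exact setup.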